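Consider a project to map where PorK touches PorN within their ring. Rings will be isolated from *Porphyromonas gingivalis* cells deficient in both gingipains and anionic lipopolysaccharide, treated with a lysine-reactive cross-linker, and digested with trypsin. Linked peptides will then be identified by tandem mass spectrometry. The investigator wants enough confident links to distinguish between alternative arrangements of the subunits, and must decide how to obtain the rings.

Cross-link data arise when a reagent joins two nearby residues in any protein present. Linked peptides are scarce, so abundant contaminants crowd out the informative spectra. This makes the familiar type III needle-complex purification, in which lysozyme precedes lysis, a poor choice. In one or more strains of this background, OmpA-like proteins make up much of its product. The following procedure makes PorK and PorN the principal components instead.

Begin with 45 min of lysis on ice in 50 mM Tris pH 7.5 containing 1% dodecyl maltoside (DDM), 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂, Benzonase and protease inhibitors. Clarify for 25 min at 10,000 × g, then sediment the supernatant for 40 min at 142,000 × g.

The decisive stage comes next. Disperse the pellet in 50 mM Tris pH 7.5 containing 1% DDM, 500 mM NaCl, 5 mM EDTA and protease inhibitors. Digest for 15 min at 37 °C with 0.5 mg/mL lysozyme, and sediment for another 40 min at 142,000 × g. Nobody has settled whether better enzyme access or the wash itself removes the contaminants, but the complete treatment works.

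Take up this second pellet in 10 mM Tris, 1% DDM, 500 mM NaCl and 5 mM EDTA, and centrifuge in 30% w/v CsCl for 17 h at 214,200 × g. Dilute each fraction in that buffer, with DDM lowered to 0.5%, and pellet for 30 min at 543,200 × g. Choose the fraction by mass spectrometry, since contaminants near 40 and 60 kDa are easily mistaken for PorN and PorK.

Tris competes for amine-reactive reagents, so exchange into a buffer such as HEPES with DDM before cross-linking. The rings will be paired, possibly as a result of isolation. Cross-link the verified fraction, and test each link against both within-ring and between-ring contacts when building the model.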